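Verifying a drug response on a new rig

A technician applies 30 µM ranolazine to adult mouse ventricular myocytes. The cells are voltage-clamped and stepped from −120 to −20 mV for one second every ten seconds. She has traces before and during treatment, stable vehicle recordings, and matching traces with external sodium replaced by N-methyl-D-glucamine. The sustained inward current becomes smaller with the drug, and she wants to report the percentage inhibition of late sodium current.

The standard calculation applies. Ranolazine misleads when it is expected to shorten mouse action potentials, which depend on many currents and can lengthen at this concentration. Here, voltage is controlled and the sodium-dependent current is measured directly, so ranolazine is a suitable reference blocker.

Subtract the matching sodium-free trace, integrate between 350 and 800 ms, and divide by capacitance to obtain the normalized charge, Q. For each cell, percentage inhibition is 100 × (1 − Q with drug/Q at baseline). Report this beside the vehicle result.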